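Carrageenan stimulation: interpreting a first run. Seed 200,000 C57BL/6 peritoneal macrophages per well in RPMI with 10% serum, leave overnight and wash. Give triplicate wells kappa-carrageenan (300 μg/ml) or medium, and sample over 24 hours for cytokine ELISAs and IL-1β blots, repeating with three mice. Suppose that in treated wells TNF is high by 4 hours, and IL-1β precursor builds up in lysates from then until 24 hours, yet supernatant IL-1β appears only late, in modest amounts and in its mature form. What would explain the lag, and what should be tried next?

TNF and IL-1β leave macrophages by different routes. TNF is secreted promptly after transcription, whereas IL-1β is made as a cytosolic precursor that needs cleavage, usually by inflammasome-activated caspase-1. Precursor present from 4 hours shows that synthesis is not the slow step.

Carrageenan can injure macrophages, so late IL-1β might be leakage from dying cells. Simple leakage, however, would release mostly the abundant 31 kDa precursor, and extensive early death would prevent its continued accumulation in lysates. Finding the mature 17 kDa form argues against both. Some cells may undergo pyroptosis, but that would be part of the processing pathway.

Endotoxin in the powder could also supply the early TNF and precursor, since a few parts per million would suffice. That matters for assigning priming to carrageenan itself, but leaves the explanation of the lag intact.

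The likeliest reading is rapid priming followed by a slow, weak second signal, plausibly NLRP3 activation as ingested carrageenan stresses lysosomes. The next experiment is to prime with LPS for about 3 hours, then compare carrageenan with medium, and also to add ATP or nigericin for 30–60 minutes to cells given carrageenan for 4–6 hours. A rapid burst of mature IL-1β after ATP or nigericin would confirm that processing was limiting, as would a persisting lag despite LPS priming. MCC950 and a caspase-1 inhibitor, or the corresponding knockouts, should suppress late IL-1β while sparing TNF. LDH measured alongside would show how much lysis accompanies release.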